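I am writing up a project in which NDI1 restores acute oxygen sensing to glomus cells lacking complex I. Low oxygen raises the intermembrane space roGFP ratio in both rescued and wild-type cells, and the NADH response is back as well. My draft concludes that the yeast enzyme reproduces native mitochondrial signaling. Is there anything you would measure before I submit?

Checking the intermembrane space is standard, but a rise there cannot tell you its source. NDI1 faces the matrix, where it can make ROS increase during hypoxia instead of decreasing. Record matrix roGFP in wild-type, knockout and rescued cells free of other GFP. Using background-subtracted R = F400/F484, calculate R(hypoxia) − R(baseline) and confirm recovery. If only the rescued cells give positive values, revise your conclusion to say that sensing returns with a different distribution of ROS. Describe leakage from NDI1 as the likely explanation, since that mechanism remains inferred.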